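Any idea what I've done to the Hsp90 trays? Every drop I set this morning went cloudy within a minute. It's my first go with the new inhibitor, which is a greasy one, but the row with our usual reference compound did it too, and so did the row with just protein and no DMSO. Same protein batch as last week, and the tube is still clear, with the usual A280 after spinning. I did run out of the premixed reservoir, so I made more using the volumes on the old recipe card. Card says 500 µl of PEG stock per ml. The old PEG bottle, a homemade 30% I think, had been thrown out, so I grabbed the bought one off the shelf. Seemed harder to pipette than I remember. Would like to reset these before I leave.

You've most likely got too much PEG in the new reservoir. Bought stocks are commonly 50%, so 500 µl per ml would give you 25% instead of 15%, which also explains the harder pipetting. The protein-only row clears the inhibitor and DMSO, and the clear tube with its usual A280 says the protein is fine.

Read the label for concentration and molecular weight, including whether it's a monomethyl ether. A heavier PEG would also be thicker and precipitate more strongly, and in that case you need the right bottle.

- If it's the same PEG at 50%, use 300 µl per ml and an extra 200 µl of water, keeping everything else the same. Pipette slowly with a cut or positive displacement tip, and mix thoroughly.
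- Since the old 30% is from memory, check the intended final percentage in your notebook or last week's tray record.
- Before resetting everything, put down one protein-only drop with the corrected mix and one with this morning's. If the corrected one looks normal after 10 to 15 minutes while the other clouds, go ahead.
- If you can't confirm the old strength, set a range of 12, 15, 18 and 21%. That's 240, 300, 360 and 420 µl of 50% stock per ml, and it also helps cover differences between suppliers.

If the corrected drop clouds too, remake the reservoir after checking the buffer pH and salt stock. Reservoir borrowed from one of last week's wells makes a good control.

If only the new inhibitor's drops cloud this time, it's probably coming out as the DMSO is diluted. Check with a protein-free drop, and spin the complex before setting. If the precipitate stays heavy, try another solvent before lowering the dose, which can cost occupancy. One option is dry compound dissolved at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, added at 0.2 µl per 2 µl drop. It may not suit Hsp90, so include a drop with protein and vehicle but no inhibitor.

Use fresh drops for the reset, but keep this morning's trays. Swapping their reservoirs for the correct mix lets the drops rehydrate if they've overshot, and PEG precipitate sometimes redissolves. And write the final concentrations on that card, so it survives the next change of bottle.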